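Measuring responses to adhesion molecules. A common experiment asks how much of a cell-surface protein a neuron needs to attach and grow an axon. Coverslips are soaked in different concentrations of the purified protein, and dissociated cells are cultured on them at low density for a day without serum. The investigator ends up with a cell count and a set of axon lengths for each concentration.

Such measurements arise from two sources, the applied coating and the background adhesiveness of glass, which is attributed to proteins released by the cells. A powerful promoter such as laminin rises above this background, whereas a subtler molecule can look inactive. The masking has not been found uniformly across laboratories, so assess it with uncoated coverslips in your own system.

To isolate the molecule's effect, present it on an otherwise nonadhesive surface. Begin with hexagonal lattices of gold dots about 5 nm across. Graft polyethylene glycol (PEG) onto the surrounding glass, which is the decisive step, and verify that cells cannot settle on PEG alone. Functionalize the gold with thiol-nitrilotriacetic acid and nickel. Apply the ectodomain, oriented by a membrane-proximal His tag, at 1 µg/mL in PBS overnight at 4°C, and rinse for five 15-minute periods.

With one molecule per anchor, a spacing of d nanometers yields 1.155 × 10⁶/d² molecules/µm², so doubling the spacing quarters the dose. Axons may be no longer than on glass, but their growth now shows that the molecule suffices.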